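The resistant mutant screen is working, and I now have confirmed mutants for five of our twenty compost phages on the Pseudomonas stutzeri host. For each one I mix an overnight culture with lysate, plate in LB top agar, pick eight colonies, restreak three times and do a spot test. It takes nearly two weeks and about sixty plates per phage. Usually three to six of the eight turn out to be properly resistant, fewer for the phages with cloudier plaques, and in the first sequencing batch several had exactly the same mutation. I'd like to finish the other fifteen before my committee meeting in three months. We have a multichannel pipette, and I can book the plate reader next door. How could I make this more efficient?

I'd run the remaining phages in parallel, in batches of five, using one independent culture per mutant. Your identical mutations are probably siblings from the shared overnight culture.

- Grow eight cultures from separate colonies in a 96-well plate. The same eight can serve every phage in a batch.

- Mix about 10^7 to 10^8 cells from each with phage at an MOI near 10, and plate on separate sectors or small wells of phage-spread agar. Pick one colony per culture, starting with twelve cultures for the cloudy phages.

- Streak once, on sectored plates, then screen in the reader with and without phage, including the parent. Use about 150 µL at an OD600 of 0.05 and an MOI of 1 to 10. P. stutzeri can clump, so check odd curves by eye.

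- Give only three or four good candidates per phage the remaining two streaks, confirm by spotting a dilution series, and freeze them.

Cloudy plaques may mean temperate phages, so those survivors could be lysogens. Before sequencing, spot their filtered supernatants on the parent, or use phage-specific PCR. Cloudiness can also mean too little receptor in LB, letting sensitive cells survive selection. This may not hold for your phages, so before selecting with the cloudy ones, compare 24-hour killing curves on the parent in LB and MOPS acetate minimal medium. If minimal medium clears better, use it from preculture through retesting, allowing longer for growth.

Start this week by spotting all twenty phages on your existing mutants. Cross-resistance suggests shared receptors, so you can prioritise phages that still kill them all. Three batches should take about six weeks, leaving time for sequencing and repeats.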